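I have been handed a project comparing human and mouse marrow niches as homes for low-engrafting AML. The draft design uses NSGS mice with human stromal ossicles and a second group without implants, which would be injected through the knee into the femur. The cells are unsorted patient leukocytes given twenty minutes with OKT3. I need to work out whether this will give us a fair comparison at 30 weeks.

My first concern is the femoral injection. Bone poses the same risk as direct ossicle injection: T cells can survive brief OKT3 treatment and cause graft-versus-host disease before weak AML establishes. Perhaps coated cells need to circulate to be cleared efficiently. Losing those mice early would make mouse marrow look unfairly inhospitable.

I will therefore inject both groups intravenously. AML finds ossicles about as well that way, and I need no irradiation. Once the implants are 4–8 weeks old, each mouse gets 0.4–1.0 million cells, incubated for 15–30 minutes with 1 µg OKT3 per million and left unwashed.

If femoral delivery proves essential, I will deplete T cells physically. About 6 µg OKT3 per million cells is another option for bone, though I would pilot it with a weak sample, since a vigorous one could mask failure.

I will weigh the mice regularly and analyze each ossicle apart from marrow. The evidence is slim and other groups' experience is mixed, so I will check for myself, scoring CD3-positive and myeloid cells separately every month.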